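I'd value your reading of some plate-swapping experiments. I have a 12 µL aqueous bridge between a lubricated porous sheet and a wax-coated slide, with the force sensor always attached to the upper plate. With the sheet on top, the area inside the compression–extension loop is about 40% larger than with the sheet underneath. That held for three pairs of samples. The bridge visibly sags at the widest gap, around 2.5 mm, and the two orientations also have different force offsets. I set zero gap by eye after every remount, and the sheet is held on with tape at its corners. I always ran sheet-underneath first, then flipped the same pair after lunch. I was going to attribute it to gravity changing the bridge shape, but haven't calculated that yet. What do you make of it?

Gravity is plausible, but your run order confounds it. The Bond number is about 0.85 at 2.5 mm, and sag widens the lower contact, so wax underneath should dissipate more, as you saw. The bridge's 118 µN weight can shift the offset, but a constant offset cannot change loop area.

- Gravity may also help oil travel down the bridge from the sheet. If it only partly wets your wax, it can form a pinning ridge that enlarges the loop. Check with dyed oil, and compare the wax's angle range before and after contact.
- Ageing could mimic this through evaporation, lubricant loss or oil accumulating on the wax. Run fresh pairs in reverse order, then flip back, with a new drop and fresh wax each time. Both gravity effects will follow orientation, while ageing follows time.
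- The taped sheet may bow when inverted, and zeroing by eye changes the compression. Bond its whole back to glass and measure gaps from images.

If the difference survives, compare with Young–Laplace calculations including gravity and your measured angles, or try 3 µL with proportionally scaled gaps, where the percentage should shrink if sag is responsible.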